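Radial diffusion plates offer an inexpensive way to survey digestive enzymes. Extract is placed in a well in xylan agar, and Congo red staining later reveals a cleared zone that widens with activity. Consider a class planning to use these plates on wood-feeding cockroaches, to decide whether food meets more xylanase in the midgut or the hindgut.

The customary sample is a homogenate of each entire segment, but its halo merges activity from the food mass with activity in or on the wall. This can invert a ranking. In adult *Odontotaenius disjunctus* beetles eating oak, the midgut leads as a whole segment, yet falls behind the combined hindgut when contents are compared, because only about a fifth of its activity comes away with them.

Cockroaches need not follow the beetle, but contents are the place to begin. Cut each segment open in buffer matching its pH, including the midgut's peritrophic membrane, and gather both fluid and wood fragments. Sonicate and centrifuge, keep the supernatant, and extract the washed pellet with CelLytic B. Load these two extracts and a wall extract into separate wells, on agar at the regional pH. Convert halos to activity using an enzyme dilution series, then total the two content extracts per gram of insect.

Verify that wall and contents together approximate intact segments from other individuals. Unless the luminal share proves similar between regions, order them by contents and tabulate the walls separately.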